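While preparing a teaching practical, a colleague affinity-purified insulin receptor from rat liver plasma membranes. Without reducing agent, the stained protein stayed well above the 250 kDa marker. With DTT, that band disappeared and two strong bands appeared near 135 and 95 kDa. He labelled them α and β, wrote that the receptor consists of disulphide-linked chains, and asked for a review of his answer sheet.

This pattern arises because the cell cuts the receptor precursor into α and β on its way to the surface. Disulphides hold two copies of each together, and reduction lets them migrate independently.

Faster migration after reduction does not always mean that a chain has left. Truncated α2δ-1 secreted from HEK293 cells can fall by roughly 20 kDa on a gel although most of it has never been cut. With such an engineered protein, one should check whether the reduced main species retains its C-terminus and its measured mass.

Your colleague, however, used native receptor from liver plasma membranes, where the mature, processed form is expected. Both chains are plainly visible at their familiar positions, whereas reduced precursor would run near 200 kDa. His reading is sound and needs no further experiment.

Approve the sheet with the unreduced band labelled α2β2, the 135 kDa band labelled α and the 95 kDa band labelled β. Students should estimate sizes from the markers as usual and call them apparent sizes.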